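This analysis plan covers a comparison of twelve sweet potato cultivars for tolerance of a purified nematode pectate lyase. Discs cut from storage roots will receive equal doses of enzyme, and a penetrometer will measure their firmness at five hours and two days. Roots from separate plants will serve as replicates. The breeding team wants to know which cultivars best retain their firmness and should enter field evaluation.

A quick screen in PBS could label every cultivar tolerant when the enzyme was scarcely working. On Nicotiana benthamiana leaves, PBS can reduce a nematode pectate lyase's effect from rapid maceration to slight yellowing. Whether root discs respond likewise is unknown, so the buffer will be settled first.

We will measure activity on polygalacturonic acid at 235 nm, with 0.1 mM CaCl2 and enzyme-free blanks, across pH 3.8 to 10. The enzyme will then be dialyzed into a phosphate-free buffer near its optimum. A pilot on a few cultivars will compare this preparation with one in PBS, each against its buffer alone, starting at 0.3 to 0.5 mg/mL. We will lower the dose if all treated discs collapse.

Every cultivar will then receive the same preparation, in the near-optimal buffer unless the pilot favors PBS. For each root, retained firmness equals the enzyme-treated reading divided by the reading from its buffer-only disc. Results will state the buffer.

Cultivars with the highest ratios will advance, provided the same enzyme batch clearly softens others.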